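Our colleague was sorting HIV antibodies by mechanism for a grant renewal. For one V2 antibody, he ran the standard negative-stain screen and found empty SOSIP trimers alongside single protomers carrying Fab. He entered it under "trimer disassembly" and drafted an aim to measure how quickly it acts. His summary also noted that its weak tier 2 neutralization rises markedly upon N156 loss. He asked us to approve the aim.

Hold the aim until the Fab has been imaged with an otherwise stabilized N156Q trimer that retains N160. Improved neutralization without that glycan suggests binding to occluded-open Env, which is splayed but still assembled. Closed trimers would then stay empty, and there may be no disassembly to time. Check PGT145 binding before purifying with it, and establish trimer integrity by EM before Fab addition, because some N156 mutants bind poorly and form more non-native particles. Evidence for this rescue is sparse, so include the parent and try another strain if necessary.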